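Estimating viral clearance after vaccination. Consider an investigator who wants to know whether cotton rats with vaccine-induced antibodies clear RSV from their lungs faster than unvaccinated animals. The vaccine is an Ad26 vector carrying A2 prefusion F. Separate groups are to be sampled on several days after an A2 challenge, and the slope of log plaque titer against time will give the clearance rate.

A slope requires measurable titers, and this design is unlikely to provide them. Seropositive rats given this vaccine almost never have culturable lung virus at the usual harvest after A2. Fitting a line through values at the detection limit says nothing about clearance. A tenfold larger inoculum leaves the problem essentially intact and tends to increase background alveolitis. RT-qPCR detects RNA in many plaque-negative lungs, but RNA loss need not track the loss of infectious virus.

The design must therefore change both dose and strain. Vaccinate once intramuscularly with 2×10⁵ particles, measure antibodies at week 7, and challenge intranasally with 10⁵ pfu of RSV B Wash 18537. About half the animals will have antibodies and culturable virus on day five. That falls to around a fifth at 6×10⁵ particles, and such animals are rare at 10⁶ or more.

These yields apply to day five, so other sampling days need a pilot. Keep negative lungs in the analysis as censored observations, remembering that they may represent either prevented or cleared infection. The resulting estimate describes B Wash under marginal immunity.

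For this study, use 2×10⁵ particles and B Wash in place of A2, allot twice the required number of infected vaccinees to day five, and size the other days from the pilot.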